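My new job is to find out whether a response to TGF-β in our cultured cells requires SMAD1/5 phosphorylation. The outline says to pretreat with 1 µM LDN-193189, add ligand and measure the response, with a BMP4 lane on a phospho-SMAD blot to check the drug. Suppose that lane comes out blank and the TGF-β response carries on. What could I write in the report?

I couldn't yet write that SMAD1/5 is dispensable. In MDA-MB-231 and NMuMG cells, that dose stops BMP4 from inducing phospho-SMAD1/5 but lets some through after TGF-β. Such a remainder could be driving my response, and the BMP4 lane would never reveal it.

What works in those lines, at 2 ng/ml TGF-β1, is 1 µM LDN-193189 plus a little SB-431542: 0.25 µM for MDA-MB-231 or 0.125 µM for NMuMG. Induced phospho-SMAD1/5 becomes undetectable, and phospho-SMAD2 is largely preserved. I mustn't reach for 10 µM SB-431542, which takes out both arms.

If our cells or ligand dose differ, those amounts are only starting points, since it isn't established how well they transfer. In that case I'll blot LDN-193189-treated cells with and without TGF-β at the signal's peak, typically about an hour. A stronger phospho-SMAD1/5 band with ligand means the single drug leaves a residual response. On the same gel I'll check that the pair removes that induction and spares phospho-SMAD2.

The report will rest on what the response does under both drugs together.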